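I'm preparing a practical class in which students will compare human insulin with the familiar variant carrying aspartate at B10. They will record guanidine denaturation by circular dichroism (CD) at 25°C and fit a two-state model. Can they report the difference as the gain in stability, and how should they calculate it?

Yes, they can. CD and core hydrogen exchange give conflicting gains when a diselenide anchors a labile helix in glargine. Your substitution is at B10, within a stable helix, where practical experience shows that the methods agree.

Have students titrate both proteins at the same concentration, pH and temperature in one buffer. They should fit each curve with folded and unfolded baselines and ΔG = ΔG(water) − m[guanidine], then subtract the parent's ΔG(water) from the variant's. Have them report that difference, with its uncertainty, as the stability gain.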